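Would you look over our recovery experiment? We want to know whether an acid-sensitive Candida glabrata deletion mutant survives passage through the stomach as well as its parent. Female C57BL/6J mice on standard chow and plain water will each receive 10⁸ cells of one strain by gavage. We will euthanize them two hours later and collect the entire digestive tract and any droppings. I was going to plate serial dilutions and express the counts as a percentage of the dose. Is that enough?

Your approach fits the question. Untreated mice become difficult when the yeast has to persist among resident bacteria for days or weeks. It may then settle near 10³ CFU/g in the cecum or vanish, and because laboratories get mixed results, anyone needing carriage should test it locally. Your endpoint is two hours. You are counting the inoculum in transit, which requires no colonization, so you can proceed without a persistence pilot.

1. Grow both strains to the same phase, wash them, and suspend them in the same vehicle and volume. Check for clumping, and plate each suspension to measure the viable dose.
2. Allocate mice randomly, using several cages per strain, and include saline controls. Keep access to food and time of day consistent, since feeding affects stomach acidity and emptying.
3. Stagger the gavages so that every animal is sampled at two hours. Hold each in a clean container so that its droppings can be collected.
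4. Homogenize the stomach, small intestine, cecum, colon and droppings separately in recorded volumes of cold buffered saline. Work promptly so that acid exposure does not continue in the tube.
5. Spread a wide tenfold dilution series on chromogenic Candida agar, and count plates with about 30 to 300 colonies. Confirm that both strains plate equally well on this medium.
6. Calculate CFU per compartment as colonies × dilution factor × homogenate volume ÷ plated volume. Add the compartments, divide by the viable dose, and multiply by 100.
7. Compare log recovery between strains, allowing for cage and giving a confidence interval. Also show the share found beyond the stomach, which helps you spot differences in emptying.

Lower total recovery of the mutant would support poorer survival during early passage. A complemented strain would confirm that the deletion is responsible.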